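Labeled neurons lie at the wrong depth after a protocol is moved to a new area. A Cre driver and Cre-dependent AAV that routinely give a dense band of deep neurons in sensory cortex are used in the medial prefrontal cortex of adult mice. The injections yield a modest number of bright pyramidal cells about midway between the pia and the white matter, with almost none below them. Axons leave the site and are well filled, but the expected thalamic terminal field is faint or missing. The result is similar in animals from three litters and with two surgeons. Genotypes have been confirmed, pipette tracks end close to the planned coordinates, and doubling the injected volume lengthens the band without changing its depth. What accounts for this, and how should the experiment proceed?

The driver most likely labels a different population in medial prefrontal cortex. Cre patterns often change between areas. Ntsr1-Cre, for example, covers layer 6 well in sensory cortex, but here it can label a modest number of layer 5a cells that densely innervate nucleus accumbens. This differs between labs, and labeling can also be mainly layer 6 with dense thalamic axons, so check your own animals. Mid-depth pyramidal cells with well-filled axons and little thalamic output are probably layer 5a intratelencephalic neurons. Consistency across litters and surgeons, and a band that lengthens without deepening, argue against a delivery error, so further volume changes are unlikely to help.

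Proceed in this order:

1. Identify the cells in existing sections. Stain for FoxP2 to mark layer 6 corticothalamic neurons and Ctip2, which is strongest in layer 5b. Immunostain the reporter and image both accumbens and thalamus. Count the somata too, since sparse labeling alone can leave the thalamus blank. Labeled cells that lack FoxP2, lie superficial to the Ctip2 band and project to accumbens, other striatum or contralateral cortex support a driver mismatch.

2. Confirm the founder line (such as GN220 or GN209 for Ntsr1-Cre), although whether it determines the pattern is unknown. Check where Cre is expressed using in situ hybridization in adult tissue, since reporter crosses also record developmental expression. If deep cells do express Cre, viral access or tropism becomes the suspect. Coinject a Cre-independent reporter of the same serotype, and change capsid or inject more laterally if it also spares layer 6. On the medial wall, laminar depth runs mediolaterally.

3. If the labeled cells lack Cre, test the virus in a Cre-negative littermate. Leak is less likely given the bright, layered pattern, but would call for a lower titer or a new preparation.

4. If the mismatch is confirmed, pilot Syt6-Cre or Foxp2-Cre in two or three mice. Prefrontal Foxp2-Cre also labels some layer 5 cells and axons to the ventral tegmental area. Inject about 100 nl, allow three to four weeks, and check overlap with cells retrogradely labeled by cholera toxin B from mediodorsal thalamus.

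If no suitable driver is available, inject a retrograde Cre virus into mediodorsal thalamus of wild-type mice and the Cre-dependent AAV into cortex. This also captures layer 5 thalamus-projecting neurons, and AAVretro labels layer 6 corticothalamic cells poorly, so verify the laminar distribution. The current animals should not be taken as evidence of a weak prefrontal corticothalamic projection.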